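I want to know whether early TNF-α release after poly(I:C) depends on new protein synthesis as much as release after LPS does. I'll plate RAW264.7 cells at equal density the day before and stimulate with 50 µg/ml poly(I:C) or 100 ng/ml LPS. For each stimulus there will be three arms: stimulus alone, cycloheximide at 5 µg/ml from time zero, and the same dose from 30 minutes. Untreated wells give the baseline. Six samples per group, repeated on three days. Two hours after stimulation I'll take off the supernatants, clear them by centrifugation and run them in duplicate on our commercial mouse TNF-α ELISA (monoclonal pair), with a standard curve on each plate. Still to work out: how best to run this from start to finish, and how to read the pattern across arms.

The inhibited samples differ from both the standards and their comparators by containing cycloheximide, so any assay interference would not cancel. However, 5 µg/ml is only about 18 µM before dilution, and an ELISA needs no translation. The compound has no evident reason to disrupt antibody binding and is washed away before detection. Interference large enough to mimic inhibition is very unlikely.

Background matters somewhat more. RAW264.7 cells release some TNF-α constitutively, and cycloheximide can reduce that too, so untreated wells are an imperfect baseline for inhibited ones. This is negligible against a strong LPS response, but could shift the percentage for a weaker poly(I:C) response. Fresh medium and cycloheximide-only wells deal with it.

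The 30-minute addition also catches the two pathways at potentially different stages. Poly(I:C) needs uptake and may act more slowly, so less escape from delayed inhibition need not mean greater dependence on synthesis.

The design should work. Replace the overnight medium with warm medium, add stimuli and time-zero cycloheximide together, and make the delayed additions at 30 minutes, matching vehicle throughout. Include cycloheximide alone at both times. At two hours, check cell condition, collect onto ice, clear, and assay or freeze. Dilute samples into the standard range, probably further for LPS, and balance arms across plates. For each day and stimulus, subtract the matching baselines and express inhibited release as a fraction of uninhibited release, provided the latter is clearly above background.

Expect time-zero cycloheximide to remove most release after both stimuli, with delayed addition leaving somewhat more. Similar fractional suppression at time zero indicates similar dependence on new synthesis, whereas a substantial resistant fraction with poly(I:C) would suggest release of preformed TNF-α. Extra release in the delayed arm reflects protein made in the first half hour, whether TNF-α itself or something needed for its release.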